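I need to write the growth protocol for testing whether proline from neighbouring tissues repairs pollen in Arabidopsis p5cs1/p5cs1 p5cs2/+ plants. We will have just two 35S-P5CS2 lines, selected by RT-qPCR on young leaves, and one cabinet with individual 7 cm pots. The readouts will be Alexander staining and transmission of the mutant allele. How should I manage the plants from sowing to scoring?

Laid out on a calendar, the job has a blind stretch: I establish that the input is on near the beginning, and measure its effect near the end. Anything that switches off during such a stretch yields a convincing negative from a test that never took place.

For 35S-P5CS, the vulnerable time is flowering, exactly when I need it. Expression can drop away, apparently by silencing, leaving mutant levels of proline, and mutant anthers have only about a third of the normal amount. Keeping the plants unstressed would therefore favour "no rescue". With two lines, I can hardly solve that by discarding any.

I couldn't have reasoned my way to the remedy, because its mechanism is unknown. Mild salt can bring floral proline back, and doesn't evidently worsen the pollen. Only one group's work supports it, so recovery needs confirming here.

I'll use plain water until flowering begins, then 100 mM NaCl (5.84 g per liter) twice weekly to the end. Half the wild type, untransformed mutants and transgenics will stay on water, in separate trays. I'll stain and cross only flowers formed during treatment, and cut the dose if wild-type grains deteriorate. Three inflorescence samples per group will go for free proline. Unless salted transgenics rise well past salted mutants and toward unstressed wild type, I'll record any failed rescue as uninformative.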